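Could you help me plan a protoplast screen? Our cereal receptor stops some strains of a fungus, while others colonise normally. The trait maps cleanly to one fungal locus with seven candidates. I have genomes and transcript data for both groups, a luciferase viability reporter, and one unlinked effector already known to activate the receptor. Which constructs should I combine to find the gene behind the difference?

Most people would pair each candidate with the receptor and look for death, but that cannot detect a gene that prevents death. Your unlinked effector may be conserved, leaving the map to pick out a variable suppressor. Check whether colonising strains express it intact, and include rescue in your first screen.

Clone both groups' alleles of every candidate differing in protein or expression, dropping signal peptides if recognition is intracellular. In host protoplasts, measure receptor alone (B) and receptor plus effector (D), confirming that only the latter kills. Alongside, test each allele with the receptor, and again with receptor plus effector (S). Keep the effector dose constant, balance DNA with a neutral construct, and add matching receptor-free wells to catch toxicity and reporter effects.

Calculate (S − D)/(B − D) within each preparation. Even partial rescue supports suppression if only the colonising allele produces it and neither allele changes the baseline. If only the blocked strain's allele causes receptor-dependent death, you have ordinary recognition. Either way, confirm that those alleles predict phenotypes across your panel.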